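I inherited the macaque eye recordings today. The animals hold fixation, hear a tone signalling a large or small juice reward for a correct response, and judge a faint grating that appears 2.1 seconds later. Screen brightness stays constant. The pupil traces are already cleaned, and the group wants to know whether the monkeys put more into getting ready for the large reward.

My instinct is to subtract pre-tone size and average. But if readiness builds late, a lagging pupil will barely differ in size by grating onset, even while opening at clearly different speeds.

So I need the speed. I'll fit a least-squares line to pupil size against time, spanning −0.7 to +0.3 s around the grating, and compare its gradient between juice amounts within each animal.

Those bounds come from limited human work and may not transfer. I'll pool all conditions, locate where the final rise begins, and lock my start there before comparing.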